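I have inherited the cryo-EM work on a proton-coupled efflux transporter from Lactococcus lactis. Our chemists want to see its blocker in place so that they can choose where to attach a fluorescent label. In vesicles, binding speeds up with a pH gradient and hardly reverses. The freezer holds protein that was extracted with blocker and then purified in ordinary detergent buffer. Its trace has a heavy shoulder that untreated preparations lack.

I should add blocker to the purified protein, starting at 100 µM, in molar excess, for two hours on ice. Despite the vesicle kinetics, those frozen aliquots could be empty, and a gradient that speeds binding may not be required for it. The shoulder offers no reassurance about occupancy or oligomers, since it could contain captured Lactococcus proteins. I will identify it by gel and mass spectrometry. Experience elsewhere is mixed, so I will compare pocket density with and without the fresh dose before giving the chemists a pose.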